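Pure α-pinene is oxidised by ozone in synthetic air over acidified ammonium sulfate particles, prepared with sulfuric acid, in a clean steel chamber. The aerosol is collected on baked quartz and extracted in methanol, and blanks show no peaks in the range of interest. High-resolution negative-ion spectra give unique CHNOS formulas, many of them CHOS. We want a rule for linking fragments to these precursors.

Fragmentation divides an ion's atoms, so for singly charged ions, Δm = precursor m/z − product m/z is the mass of a subset of those atoms. Every true loss is therefore a subformula of its true parent. Filtering on that basis misleads when a peak conceals ions with unsearched elements, such as P, Cl or F. Here the ingredients supply only C, H, N, O and S, and the blanks add nothing. The usual rule therefore holds: assign each Δm within calibration error and retain losses that fit the precursor formula. Isomers remain possible.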